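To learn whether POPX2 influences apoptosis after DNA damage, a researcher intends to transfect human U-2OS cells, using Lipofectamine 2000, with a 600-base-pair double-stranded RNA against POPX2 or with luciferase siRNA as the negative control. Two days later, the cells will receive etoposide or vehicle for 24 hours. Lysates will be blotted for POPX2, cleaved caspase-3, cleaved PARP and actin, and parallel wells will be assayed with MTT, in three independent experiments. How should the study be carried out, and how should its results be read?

Let's start with where long double-stranded RNA works as a silencing reagent: worms, fly cells and a few mammalian settings such as oocytes. The method relies on the cell dicing the RNA without mounting an interferon-type antiviral response. Human somatic cells generally lack that tolerance, which is why we use duplexes of about 21 nucleotides in them.

Our duplex is 600 base pairs, far above the roughly 30 needed to activate PKR, and Lipofectamine delivers it to the cytoplasm. There it can shut down translation, activate the OAS and RNase L pathway, and induce interferon through RIG-I-like receptors. We have no good reason to expect U-2OS cells to lack all these routes, and their outcomes include caspase activation and lost viability, exactly what we are measuring. Over three days, the effect could easily match or exceed that of losing one phosphatase.

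Would our controls expose it? The short luciferase siRNA largely escapes these sensors, so the arms differ in antiviral activation as well as target. We would probably see more cleaved caspase-3 and PARP and less MTT signal with the long RNA, even in vehicle wells, and perhaps apparent sensitisation to etoposide. POPX2 could even fall through general translational arrest while long-lived actin looks steady. None of that would show that POPX2 protects cells.

So we should replace the long RNA with at least two independent POPX2 siRNAs, at roughly 10 nM, with luciferase siRNA at the same dose. We confirm knockdown at 48 hours, give etoposide or vehicle for 24 hours, and include floating cells in the lysates. We then compare each etoposide response with its own vehicle baseline, treating MTT as supporting evidence because it also reflects growth arrest. More cleavage with both siRNAs, reversed by siRNA-resistant POPX2, would mean that POPX2 restrains damage-induced apoptosis, while less would mean that it promotes it.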